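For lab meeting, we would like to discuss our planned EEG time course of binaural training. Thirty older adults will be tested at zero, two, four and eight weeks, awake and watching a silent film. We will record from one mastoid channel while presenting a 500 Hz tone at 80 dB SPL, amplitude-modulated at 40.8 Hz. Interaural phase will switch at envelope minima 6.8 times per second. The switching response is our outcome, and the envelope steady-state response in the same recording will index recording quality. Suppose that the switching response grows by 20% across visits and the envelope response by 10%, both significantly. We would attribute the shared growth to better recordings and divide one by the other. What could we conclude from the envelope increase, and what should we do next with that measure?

Dividing one response by the other works only if the envelope response tracks recording gain and is independent of training. Sharing an electrode makes common gain plausible, but impedance changes mostly alter noise, and there is no obvious reason for placement to improve steadily over eight weeks. Drowsiness reduces responses near 40 Hz, although the film should limit that. Switching at envelope minima largely takes care of acoustic clicks.

The switches still have neural consequences, however. A response repeating 6.8 times per second has energy at multiples of that rate, and 6 × 6.8 = 40.8 Hz. Its sixth harmonic therefore falls exactly on your envelope frequency. Longer averaging cannot separate them, and one channel offers no spatial separation. Each switch may also briefly disrupt the ongoing envelope response.

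Could the overlap be large enough? If the harmonic were in phase and supplied half the measured amplitude, its growing by 20% would give 0.5 × 20% = 10%, your entire increase. That share is only illustrative and may well be smaller. Strong neighboring harmonics at 5 × 6.8 = 34.0 Hz and 7 × 6.8 = 47.6 Hz would suggest contamination, but weak ones would not exclude it, since the auditory system responds especially well near 40 Hz.

You could therefore conclude only that activity at 40.8 Hz increased. Better recordings, altered envelope coding and the switching response itself could all contribute. The ratio, 1.20/1.10 ≈ 1.09, risks dividing away part of your effect.

I would drop this measure as a denominator, report the switching response unnormalized, and judge quality from noise in nearby nonharmonic bins. At each visit, add a short block of the same tone with interaural phase held fixed. Growth confined to switching blocks would implicate the switches, whereas equal growth in both would suggest gain or a broader neural change. I am certain of the frequency overlap and expect some contamination, but cannot predict its size without that comparison.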